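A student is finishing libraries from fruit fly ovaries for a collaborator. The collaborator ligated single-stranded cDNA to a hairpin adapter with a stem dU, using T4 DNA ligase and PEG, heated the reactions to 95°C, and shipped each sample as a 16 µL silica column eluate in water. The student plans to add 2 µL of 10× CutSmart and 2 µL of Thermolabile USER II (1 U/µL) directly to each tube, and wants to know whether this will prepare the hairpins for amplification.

**1. When does adding USER II directly work poorly?**

It works poorly when the product is still in the heat-inactivated ligase and PEG mixture. Only about a tenth is then cleaved, so a column must come first.

**2. Does that apply to these tubes?**

It does not. They contain column eluates in water, so the ligation mixture has already been removed. Another column before digestion would only lose material.

**3. What should the student do?**

The student should add buffer and enzyme as planned, incubate at 37°C for 15 minutes, and continue with the usual cleanup and PCR.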